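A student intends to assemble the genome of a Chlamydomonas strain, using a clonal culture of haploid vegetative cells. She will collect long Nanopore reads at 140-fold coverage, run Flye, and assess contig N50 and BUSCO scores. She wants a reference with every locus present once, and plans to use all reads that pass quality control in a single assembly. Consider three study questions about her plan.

Question 1. When would a project like this need more than one assembly?

Answer. It may need more when the reads come from a heterozygous diploid and one purge_dups pass leaves many haplotigs, meaning additional contigs for alternative alleles. Given ample coverage, their reads can be taken out and the genome reassembled until none are flagged. Experience of this comes from tunicates with genomes of about 60 Mb.

Question 2. Could that situation develop in her culture?

Answer. No. The cells are haploid and clonal, so each locus has one version and no allelic partner to assemble separately. Any BUSCO gene appearing twice is probably present twice in the alga. Removing the corresponding reads would spend computing time and could erase a true copy.

Question 3. What should she do?

Answer. She should follow her plan, running Flye once with every passing read. She should then polish, screen for contaminants, calculate N50 and BUSCO scores, and map the reads back to check joins and depth. She should skip purging, retain the supported duplicate genes, and proceed to annotation.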